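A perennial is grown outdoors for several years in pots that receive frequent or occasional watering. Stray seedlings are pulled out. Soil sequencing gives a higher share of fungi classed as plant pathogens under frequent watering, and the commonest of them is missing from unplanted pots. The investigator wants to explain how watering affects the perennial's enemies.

**Why might the total mislead?** One fungus could drive it while living on another plant, such as moss, which remains after seedlings are pulled.

**Do the unplanted pots identify its host?** No. They can also differ in shade, moisture and moss cover.

**What should precede any explanation?** Divide each taxon's treatment difference in mean share by the guild's difference, check the main contributors' hosts, and reanalyse without them. An effect that depends on another plant's specialist gives no clear evidence about the perennial. One carried by the perennial's own pathogens still counts.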